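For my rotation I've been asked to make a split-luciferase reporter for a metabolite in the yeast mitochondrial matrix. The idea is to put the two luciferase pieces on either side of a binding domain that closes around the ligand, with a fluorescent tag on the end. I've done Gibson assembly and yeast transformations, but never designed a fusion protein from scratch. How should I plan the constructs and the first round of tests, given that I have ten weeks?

I'd use NanoBiT, which is small and needs no ATP, and get the sensor working in the cytosol while testing import separately.

1. In week 1, choose a binding domain whose affinity matches the expected matrix concentration and whose termini move on binding. Design both orders of LgBiT and SmBiT with flexible linkers of 5 or 10 residues, giving about eight constructs.
2. In weeks 2 to 4, assemble these in a CEN plasmid with a moderate promoter such as ADH1 and a C-terminal mCherry. Also make one version with an N-terminal Su9 presequence (residues 1 to 69), a nonbinding mutant and an intact NanoLuc control.
3. In weeks 5 and 6, titrate ligand into lysates with furimazine in white plates, normalizing to mCherry. A reproducible twofold change is worth pursuing. Image the targeted version against a mitochondrial marker at 100x.
4. In weeks 7 and 8, target the best two and confirm presequence cleavage by blot, ideally with protease protection. Fusions can fail to import even when their parts succeed, so reorder domains or add a spacer after the presequence if needed. Long flexible linkers between domains may also hinder import, though this is uncertain in yeast, so if you have extended any beyond about 30 residues, compare a shorter version.
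5. Use the remaining time to perturb the metabolite in live cells alongside both controls.

Keep cultures equally aerated, because luciferase needs oxygen. If nothing responds, try a circularly permuted binding domain or adapt a published fluorescent sensor.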